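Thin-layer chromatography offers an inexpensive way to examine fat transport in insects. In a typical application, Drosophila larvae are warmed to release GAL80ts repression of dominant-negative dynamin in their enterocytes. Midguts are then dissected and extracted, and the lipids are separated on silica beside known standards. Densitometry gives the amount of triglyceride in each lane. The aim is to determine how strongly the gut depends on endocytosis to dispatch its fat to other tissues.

The result depends chiefly on the interval between warming and dissection, which should be about 6 hours. Droplets begin accumulating within 3 hours, crowd the posterior midgut at 6, and are greatly diminished at 24. A plate records only the lipid present at extraction, so a full day of induction may yield an ordinary or faint band despite an earlier backlog. One untested explanation is that prolonged dynamin inhibition also impairs lipid entry.

Larvae are therefore kept at 18°C until almost the desired stage and then placed on food already at 29°C. Transfers are spaced to give each sample an equal interval, and driver-only animals receive the same treatment. Triglyceride is expressed relative to polar lipid.

Because the time course is known only from qualitative microscopy of second instars, a preliminary Nile red series at 0, 3, 6, 9, 12 and 24 hours is advisable. The first point that matches the loading of lipophorin knockdown becomes the collection time. Poorly loaded guts call for earlier sampling before any longer induction is tried.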